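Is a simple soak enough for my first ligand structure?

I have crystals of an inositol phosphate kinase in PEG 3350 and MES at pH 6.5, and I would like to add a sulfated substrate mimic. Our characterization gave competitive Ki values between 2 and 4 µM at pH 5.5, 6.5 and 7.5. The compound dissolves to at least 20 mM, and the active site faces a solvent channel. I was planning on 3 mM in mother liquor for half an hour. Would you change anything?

Your plan is reasonable as it stands. Highly charged mimics need a different soaking buffer when they bind tightly at one pH but poorly at the pH where the crystals grow. Your Ki values are low throughout the range you measured, including the growth pH of 6.5. Moving the crystals elsewhere would risk their diffraction for no useful gain.

Taking the weakest value, the estimated occupancy is [L]/([L] + Ki) = 3000/3004, which is essentially full. That is optimistic, because other ions and crystal packing can weaken binding, but you have a wide margin.

Adjust the stock to pH 6.5 and make up the 3 mM soak without diluting the precipitant. Transfer several crystals, leave them for your half hour, and cool them from a cryoprotectant that also contains 3 mM compound. If they crack, try less time or add the compound gradually.

Collect data from an unsoaked crystal as well for comparison. Before modeling the complex, make sure that the difference density accounts for the ring and its substituents, since one tetrahedral peak could be a free ion.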